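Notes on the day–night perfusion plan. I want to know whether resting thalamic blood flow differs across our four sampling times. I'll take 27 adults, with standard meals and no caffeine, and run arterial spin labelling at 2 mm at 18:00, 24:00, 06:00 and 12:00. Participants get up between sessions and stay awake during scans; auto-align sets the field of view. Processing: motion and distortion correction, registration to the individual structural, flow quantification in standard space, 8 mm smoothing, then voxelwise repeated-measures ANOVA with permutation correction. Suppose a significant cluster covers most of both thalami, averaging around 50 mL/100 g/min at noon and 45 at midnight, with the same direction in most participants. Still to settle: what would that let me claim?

Your signal starts as blood water labelled in the neck, and some is lost through imperfect labelling, relaxation in transit or late arrival. Could those losses vary enough to mimic a 10% fall? Daily haematocrit shifts of a point or two alter blood T1 enough to move calculated flow by only a few percent, as a rough estimate. Labelling efficiency is fairly insensitive to ordinary changes in arterial velocity, and with a conventional post-labelling delay, arrival would probably need to shift by several hundred milliseconds. These effects could adjust the size of the difference, but are unlikely to produce all of it. Calibration against each session's M0 image removes changes in receiver sensitivity.

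Once in tissue, the signal is assigned to voxels and resampled. Head position will differ between sessions, and interpolation can mix thalamic signal with ventricle or white matter. However, auto-align keeps the grid nearly fixed to the anatomy, and residual offsets should vary among your 27 participants. Interpolation at 2 mm also adds little blur compared with 8 mm smoothing. It moves signal locally, mainly at boundaries, so it cannot plausibly remove a tenth of it across most of both thalami in most people.

The remaining issue is what the final number represents. Sampling time also carries time awake, recent sleep and session order, and absolute thalamic flow includes any whole-brain change. These could contribute substantially, but they bear on the cause and regional specificity of a real difference.

You could claim that resting thalamic perfusion differs across the sampled times under your protocol, averaging about 5 mL/100 g/min, or 10%, lower at midnight than at noon. The ANOVA supports the overall difference, while that pairwise figure is descriptive and may be somewhat inflated by cluster selection. Calling it an endogenous circadian rhythm would require separating clock time from sleep history, and calling it thalamus-specific would require comparison with global flow.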